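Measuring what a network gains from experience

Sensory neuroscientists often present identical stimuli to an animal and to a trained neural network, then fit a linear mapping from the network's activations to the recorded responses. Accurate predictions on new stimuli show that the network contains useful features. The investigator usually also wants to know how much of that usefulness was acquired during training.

A quick comparison against shuffled weights can overstate the answer, because shuffling may remove stimulus information that even a new network transmits. Build the control from the architecture's default initialization, using several seeds, unchanged fixed preprocessing and no learned normalization statistics. Then fit the same lagged regression to the network's input. Early control layers should roughly equal that score; if they fall far short, inspect them for saturated or silent units. Report trained minus re-initialized performance. Evidence on the shuffling penalty is sparse, so score both controls to learn its size in your data.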